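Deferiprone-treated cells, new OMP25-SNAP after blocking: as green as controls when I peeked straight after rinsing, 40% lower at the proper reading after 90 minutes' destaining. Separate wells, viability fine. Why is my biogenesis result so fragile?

Your 90 minute destain is probably acting as a degradation chase. Deferiprone induces mitophagy, sending labelled OMP25 to lysosomes, where it is degraded and acid can quench the dye. Equal synthesis can then look lower. However, free dye can mask an early difference, and eyes easily miss 40%.

To distinguish these, run together:

- Wash cold and read immediately for your best synthesis estimate, then after 30, 60, 90 and 120 minutes at 37 °C. Use identical settings, subtracting matched wells labelled immediately after blocking. Add washes if background is high. Equal starting signals that diverge indicate loss.
- Destain with 100 nM bafilomycin A1 or vehicle. A smaller gap supports lysosomal clearance, though rescue may be partial.
- If it's still ambiguous, lyse straight after labelling and scan an SDS gel for fluorescence, which separates bound from free dye.

Before calling even a time-zero deficit reduced biogenesis, check puromycin incorporation, because iron chelation can also slow translation generally.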